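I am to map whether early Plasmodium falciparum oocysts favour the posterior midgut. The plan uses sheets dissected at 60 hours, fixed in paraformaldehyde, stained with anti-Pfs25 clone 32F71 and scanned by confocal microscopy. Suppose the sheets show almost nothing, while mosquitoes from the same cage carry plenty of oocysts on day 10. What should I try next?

A failed infection is the obvious worry, but those later oocysts would rule it out.

What remains is my reliance on one binding site in a chemically treated specimen. Sites that are covered or deformed go unrecognised. Some histidine-tagged proteins run straight through nickel columns although they are there in solution, possibly because the tag is hidden. My parasites could be escaping the antibody likewise, leaving occupied regions marked as vacant.

Indeed, 32F71 apparently misses paraformaldehyde-fixed ookinetes, probably through epitope alteration, and I cannot trust it on fixed oocysts. Uninfected controls would never show that. I would split a known infected batch between fixed and unfixed staining. For the map, I would take intact, unfixed guts at 56–62 hours, titrate FITC-32F71 in detergent-free PBS starting with 30 minutes at room temperature, wash, mount in a known orientation and image promptly within containment.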